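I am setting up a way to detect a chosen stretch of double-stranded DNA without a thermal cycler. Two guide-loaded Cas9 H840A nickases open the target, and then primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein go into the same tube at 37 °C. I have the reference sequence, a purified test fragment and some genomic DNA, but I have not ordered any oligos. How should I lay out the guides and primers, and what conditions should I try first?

The natural design matches each primer to the flap that Cas9 exposes, adds a few bases and checks the overall melting temperature (Tm). Such primers can copy linearly and never amplify exponentially. Klenow apparently cannot push the far Cas9 off, so each first copy ends before the other flap sequence. The second primer is left holding on with its few added bases, in a duplex that gene 32 protein weakens further. The overall Tm can overstate that pairing by tens of degrees.

1. Pick guides 100–250 bp apart on opposite strands, with PAMs pointing outward.
2. Start each primer with a 5′ tail containing the nicking site.
3. Follow it with the complement of flap positions 16 to 1, where 1 is farthest from the PAM. This part needs little tuning, and a Tm of 40–56 °C is fine.
4. Keep complementing that strand into the DNA between the sites. **Lengthen this 3′ overhang until its own nearest-neighbor Tm exceeds 50 °C, with the tail and flap segment excluded.** Expect to need 15–25 bases. This step matters most.
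5. Sketch each first copy ending at the inner edge of the far protospacer, and verify that the other primer's remaining match clears the threshold.
6. Incubate the DNA with loaded Cas9 for 15 minutes, then amplify for 90 minutes with 50 nM of each primer. Use 2 µM gene 32 protein for the fragment and 8 µM for genomic DNA.
7. Include a tube without Cas9, which should give no specific product. Detect the amplicon's middle with a probe, because primer dimers increase at low input. Two gel bands about 20 bp apart can be correct product.

The blockage is inferred, and the cutoff is empirical. If you change the enzymes or temperature, test several overhang lengths.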